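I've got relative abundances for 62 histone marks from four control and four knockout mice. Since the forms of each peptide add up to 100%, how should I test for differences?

I'd convert the abundances to log ratios within each peptide, then test with limma, using each mouse as one replicate. Log ratios handle the 100% constraint, and limma stabilises variance estimates, which helps with four per group.

Average any technical replicates first. For each peptide in each mouse, take log2 of every form and subtract the mean of those logs, giving centred log ratios. Fit genotype, adding batch if relevant, and apply Benjamini-Hochberg correction across all tests at a 5% false discovery rate. Peptides with only two forms need just one test, since the results mirror each other.

If the unmodified form is abundant and well measured, using it as the denominator is easier to interpret. For an overall mark, such as total H3K27me3, sum the forms carrying it and test the logit of that proportion.

Deal with zeros before taking logs. Drop forms rarely detected in either group, replace occasional nondetections with about half the detection limit, and check that your hits survive a different replacement. Report forms found in only one genotype separately.

Avoid Mann-Whitney tests here, because the smallest possible two-sided p value is 0.029 before correction. Plot individual mice as percentages and report effect sizes with confidence intervals, showing each peptide's forms together, since one rising and another falling may be a single biological change.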